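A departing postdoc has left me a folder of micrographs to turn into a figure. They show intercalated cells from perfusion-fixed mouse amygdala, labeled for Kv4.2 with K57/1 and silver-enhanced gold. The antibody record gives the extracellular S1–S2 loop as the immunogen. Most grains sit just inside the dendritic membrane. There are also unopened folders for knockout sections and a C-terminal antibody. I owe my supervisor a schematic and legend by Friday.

K57/1 labels the cytoplasmic side in aldehyde-fixed rodent amygdala even though its immunogen is extracellular. I should therefore expect these inner grains. Calling them scatter would not explain why this clone also labels the protoplasmic face of replicas.

Support for the reversal is slim, and each antibody and preparation needs checking. I will score both sides of sharply cross-sectioned membranes, looking for agreement with the C-terminal images and loss in the knockout. If both hold, my schematic gets gold inside and the predicted epitope marked separately outside. The legend will leave the cause open.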